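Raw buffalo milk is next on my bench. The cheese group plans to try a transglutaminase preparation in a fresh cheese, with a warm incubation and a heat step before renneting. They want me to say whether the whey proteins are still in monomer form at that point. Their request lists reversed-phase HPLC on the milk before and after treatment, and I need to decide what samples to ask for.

Two chromatograms will not be enough. I know that Activa YG in pasteurized skim cow's milk makes whey monomer bands fade with dose, although the HPLC whey peaks can increase. It remains open whether that carries over to raw buffalo milk or this preparation. The whey proteins might escape here, so I will start with a gel to find out.

I will ask for one lot divided among 0, 1, 2 and 3 U/g protein, all with the same incubation and heat step, plus enzyme-free milk that misses the heat step. The heated zero-dose sample matters most, because a simple before-and-after pair mixes up heating with the preparation.

I will run equal loads on non-reducing 4–20% SDS-PAGE alongside milk protein standards. Should the whey bands fade, I can report monomer loss qualitatively. Attributing it to cross-linking would also require an inactivated-enzyme control and a reducing gel.

I will send the longer sample list now, and sign off on preserved whey monomers only if the treated lanes hold up against the heated control.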